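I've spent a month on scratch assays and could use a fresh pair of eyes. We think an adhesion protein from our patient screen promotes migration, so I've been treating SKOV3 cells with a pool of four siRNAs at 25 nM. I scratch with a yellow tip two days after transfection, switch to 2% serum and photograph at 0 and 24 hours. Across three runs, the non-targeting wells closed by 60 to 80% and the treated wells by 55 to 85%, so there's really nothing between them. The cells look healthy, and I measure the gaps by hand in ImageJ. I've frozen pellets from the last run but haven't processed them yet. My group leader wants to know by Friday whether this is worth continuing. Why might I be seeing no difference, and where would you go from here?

You don't yet know whether the protein was knocked down, so process those pellets before doing another scratch. Run qPCR and, if you have an antibody, a western, with a known expressing line alongside. That takes about two days and separates the main possibilities.

If the target is barely detectable in the non-targeting cells (Ct in the mid 30s, no band), SKOV3 is the wrong model. That is quite possible for a hit from patient material. Check DepMap today, then choose a line that expresses it or try overexpression.

If it is expressed but falls by less than about 70%, optimise delivery with reverse transfection, a lipid titration and a positive control siRNA. If the mRNA falls but the protein remains, scratch at 72 to 96 hours, since adhesion proteins can turn over slowly.

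If the protein is well depleted, a large effect under these conditions is unlikely, but your spread could hide a modest one. Compare treated and control wells within each run first. Then use culture inserts for uniform gaps, image the same marked positions every few hours, and measure area blind with an ImageJ macro. SKOV3 can divide appreciably in 24 hours, so read at 8 to 16 hours, and include cytochalasin D to show that you can detect inhibition.

The surface matters too, because an adhesion protein may only contribute on its ligand, and a tip scrapes coatings away. I would try inserts or a transwell assay on the relevant matrix, such as collagen or fibronectin. If good knockdown still does nothing there, I would drop the migration hypothesis in this line.

For Friday, take the pellet results to your group leader. Absent expression means changing cells, poor knockdown means the idea is still untested, and good knockdown justifies one better assay over two or three weeks before deciding.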